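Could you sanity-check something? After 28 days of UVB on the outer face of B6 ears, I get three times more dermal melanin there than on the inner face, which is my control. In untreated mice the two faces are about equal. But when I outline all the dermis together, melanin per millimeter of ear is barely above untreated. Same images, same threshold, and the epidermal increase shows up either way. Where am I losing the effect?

You probably aren't losing it. In B6 ears, repeated UVB can lower dermal melanin on the shaded face as it rises on the exposed one, leaving the total near normal. If untreated faces are 1 and 1, then 1.5 and 0.5 gives you a threefold difference with no gain overall. The epidermal increase survives because shaded epidermis tends to stay put.

Using your existing images, plot each face as melanin per millimeter against the same face in untreated mice. The two should add up to your whole-dermis value. If they don't, check for mismatched units or outlines that include cartilage or follicles. If they do, redraw a few blind, splitting at the cartilage, since uneven swelling can shift a midline boundary.

If the inner drop survives, pigment may be redistributing, or being lost on one side and made on the other. Earlier timepoints with TRP1 and F4/80 staining would show which cells are involved. Either way, report each face and their sum against untreated mice, with confidence intervals, and claim a net dermal gain only if the sum rises.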